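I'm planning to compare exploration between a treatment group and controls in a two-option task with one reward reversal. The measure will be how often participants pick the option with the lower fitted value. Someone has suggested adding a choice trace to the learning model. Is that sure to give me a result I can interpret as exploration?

No, that remedy is untested. Its aim is to account for habitual choices of the old favourite, which score as exploration once fitted values cross and can persist for dozens of trials in a basal ganglia model.

First compare your groups on the pre-reversal plateau and late after reversal. Then try the trace, estimating its update rate so that it can be slow. Feed your whole analysis simulated agents differing only in habit, randomness or learning rate. Unless it distinguishes them, publish a "lower-value choice rate" together with the competing accounts.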